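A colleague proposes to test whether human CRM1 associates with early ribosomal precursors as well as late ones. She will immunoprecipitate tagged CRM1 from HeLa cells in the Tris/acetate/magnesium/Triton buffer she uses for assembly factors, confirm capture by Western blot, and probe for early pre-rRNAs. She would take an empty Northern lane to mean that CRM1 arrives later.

The plan needs probes for known late cargoes, since a lane lacking those cannot date CRM1's arrival. In budding yeast, her buffer suits assembly factors but can leave Crm1 with no detectable pre-ribosomes. Yeast Crm1 does recover early and late precursors in phosphate/NP-40 buffer. This could reflect better survival of Ran-GTP in phosphate, or it could reflect Ran-independent removal of Crm1 by an ingredient of the Tris buffer. She should check for a similar loss in human extracts.

I recommend splitting tagged and untagged lysates between her buffer and 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative, with RNase inhibitor in both. She should then compare late cargo enrichment at similar CRM1 recovery.

Her protocol can stand if it recovers those cargoes. If only phosphate enriches them, she should look for early precursors in phosphate.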